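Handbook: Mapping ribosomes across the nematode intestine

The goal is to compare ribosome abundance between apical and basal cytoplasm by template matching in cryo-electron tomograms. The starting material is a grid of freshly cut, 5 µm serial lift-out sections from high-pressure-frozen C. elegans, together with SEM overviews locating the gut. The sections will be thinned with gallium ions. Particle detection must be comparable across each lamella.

Simply polishing and then coating the leading face leaves thickness streaks that can distort particle counts. Even gentle polishing probably transfers the bare top's roughness into the face.

1. Cap the tops first with organometallic platinum for about 20 seconds, because the polishing beam enters there.
2. Polish through that cap at 1 nA to obtain a smooth face.
3. Coat the face for about 60 seconds so that thinning proceeds evenly.
4. Before counting, check cryo-TEM overviews for continuous platinum and minimal streaking, since this has not helped in every laboratory.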